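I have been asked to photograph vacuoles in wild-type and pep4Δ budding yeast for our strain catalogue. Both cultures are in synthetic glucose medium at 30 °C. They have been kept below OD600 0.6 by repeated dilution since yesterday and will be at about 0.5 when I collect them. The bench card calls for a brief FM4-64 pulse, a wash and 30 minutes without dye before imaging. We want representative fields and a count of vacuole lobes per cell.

I will chase both strains for the usual 30 minutes. That interval becomes too short in early stationary phase, when dye moves so slowly that wild type needs about 3 hours and pep4Δ cells often remain incompletely labelled even then. With such cultures I would work out a chase for each strain. Mine, however, have been diluted repeatedly and will be harvested at OD600 0.5, so they are in log phase and that delay does not apply. I can follow the card as written, take the pictures and count the lobes.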